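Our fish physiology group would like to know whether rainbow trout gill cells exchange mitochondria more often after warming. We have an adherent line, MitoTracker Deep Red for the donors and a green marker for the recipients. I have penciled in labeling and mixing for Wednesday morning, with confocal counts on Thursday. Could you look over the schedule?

Move donor labeling to Tuesday morning. Even well-rinsed cells release MitoTracker for hours, coloring the recipients' mitochondria as though an exchange had occurred, and warming could alter that release too.

After staining, rinse with PBS and change the medium five times. Keep the monolayer in dye-free medium for 24 hours. On Wednesday, discard that medium, harvest, and wash the pellet twice before mixing.

This timing comes from a few human cell types, so verify it at both temperatures: recipients beneath donors in a 0.4 µm insert should remain unlabeled throughout the assay.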